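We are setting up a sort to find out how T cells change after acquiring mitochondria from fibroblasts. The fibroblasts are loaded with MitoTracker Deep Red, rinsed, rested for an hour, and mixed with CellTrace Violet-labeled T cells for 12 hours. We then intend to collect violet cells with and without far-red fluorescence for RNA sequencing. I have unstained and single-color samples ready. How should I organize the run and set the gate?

A sorter records dye in a cell, whether or not a mitochondrion carried it there. Fibroblasts can go on releasing MitoTracker well beyond an hour's rest, and that dye reaches every T cell. Your positive fraction could therefore consist largely of cells whose own mitochondria were stained. The most useful change is to give the fibroblasts a day in dye-free medium before mixing.

1. On the day before co-culture, stain an attached T75 culture with 100 nM dye in 10 mL complete medium for 20 minutes at 37°C.
2. Rinse well with PBS, followed by five 10 mL washes of growth medium.
3. Add 12 mL dye-free medium and incubate for 24 hours, or overnight at minimum. Use the same interval for every sort.
4. Remove the medium, rinse with PBS, trypsinize, neutralize and spin. Wash the pellet twice in 10 mL medium.
5. Count the fibroblasts and combine them with violet T cells, initially at 1:1.

The 24-hour figure rests on microscopy with one dye and few cell types, and your sorter may see fainter leakage. Before sequencing, try rests of 1, 6, 16 and 24 hours, holding each donor preparation above T cells in a 0.4 µm insert for 12 hours. Set the gate using T cells cultured with unstained donors. Background is the percentage positive beneath stained donors minus the percentage positive with unstained donors. Pick a rest that gives nearly zero background and no shift in median fluorescence while the fibroblasts, which dilute their label as they divide, remain bright. Include this control in every run.

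Inserts cannot reveal dye crossing at cell contacts. Examine sorted cells for discrete labeled mitochondria in confocal stacks, look for organelle movement by time-lapse, and confirm key findings with a mitochondrially targeted fluorescent protein.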